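Dear student,

A quick look at stained oat grain would persuade you that some cell layers lack the polysaccharide xylan, since they stay blank after an enzyme clears obstructing sugars. Yet alkali reveals plenty, probably by removing acetyl groups.

You might equally decide that certain antibodies destroy HIV envelope assemblies, because micrographs show them only on single subunits. More probably, the closed assembly shields their site. Both mistakes treat failure to bind as proof that something is gone.

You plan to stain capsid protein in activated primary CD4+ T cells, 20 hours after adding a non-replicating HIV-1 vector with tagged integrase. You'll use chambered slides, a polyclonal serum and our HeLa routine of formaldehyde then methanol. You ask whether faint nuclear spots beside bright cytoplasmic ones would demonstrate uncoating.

Your target changes partners between the places being compared, and gaining a cover looks just like losing material. Nuclear CPSF6 is your shielding neighbour, and methanol, like the oat enzyme, does only part of the job. Faint spots could therefore be rich in capsid.

Unmasking needs validating in every cell type. HeLa cells respond to either methanol or the CPSF6 competitor PF74, but yours require both. Add 15 µM PF74 at 18 hours, or later if a shorter pulse tests well, and follow fixation with ten minutes of ice-cold methanol. Count nuclear spots against DMSO in case some vanish. PF74 can open and move capsids, so please judge integrity, DNA exposure and location without it.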